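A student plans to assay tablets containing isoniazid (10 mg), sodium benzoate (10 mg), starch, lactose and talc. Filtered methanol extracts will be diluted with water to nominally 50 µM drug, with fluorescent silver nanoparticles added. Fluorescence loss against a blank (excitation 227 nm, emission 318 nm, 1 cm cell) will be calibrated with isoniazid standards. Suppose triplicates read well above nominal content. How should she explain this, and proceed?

I first ask what reaches the cuvette. Filtration removes talc and starch. Any dissolved lactose barely absorbs at 227 nm, and diluted methanol should matter little. Sodium benzoate, however, dissolves in methanol and absorbs strongly near 225 nm, almost exactly at the excitation wavelength.

Is there enough to matter? The two molar masses are similar, so 50 µM isoniazid brings about 48 µM benzoate. Using a rough absorptivity of 8,000 M⁻¹ cm⁻¹, I estimate an absorbance near 0.4. Over the half centimetre to the cell's centre, that removes roughly 35% of the excitation light. Fluorescence falls without benzoate touching a nanoparticle, and isoniazid-only standards count that loss as drug. Isoniazid's own signal may partly arise the same way.

I would have her attribute the high result to a probable benzoate inner-filter effect, with no claim that the tablets are over strength. She should confirm it by running 48 µM benzoate alone and a drug-free placebo extract. She can then put matching benzoate in the blank and all standards, and verify the content by HPLC. Ordinary standard addition would not remove this background loss, and dilution would shrink the drug signal along with it.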